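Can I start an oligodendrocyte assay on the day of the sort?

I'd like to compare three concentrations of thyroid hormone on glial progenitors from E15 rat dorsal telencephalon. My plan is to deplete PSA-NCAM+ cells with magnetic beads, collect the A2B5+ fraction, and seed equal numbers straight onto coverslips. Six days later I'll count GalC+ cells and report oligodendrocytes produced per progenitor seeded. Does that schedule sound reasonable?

Put a week of selective culture between the sort and the assay. In rat dorsal telencephalon, some neurons carry A2B5, and they make up most of the A2B5+/PSA-NCAM− fraction. Expect about three quarters of your fresh cells to be βIII-tubulin+. Your count of "progenitors seeded" would therefore be mainly neurons, making the yield per progenitor look too low. Washing the column harder won't fix this, since the beads are binding their intended antigen.

Plate the sorted cells on fibronectin/laminin in DMEM-F12 with Bottenstein–Sato additives and 10 ng/mL bFGF. Grow them for seven days, passaging twice. Neurons survive poorly in this medium and fall below detection by staining. Although you're heading for oligodendrocytes, don't substitute PDGF-AA during this week, because it preserves the neurons.

On day seven, stain an aliquot. It should be negative for βIII-tubulin and still positive for A2B5, nestin and Sox2. With that result, count the selected cells, seed your coverslips, and begin the three-dose comparison.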